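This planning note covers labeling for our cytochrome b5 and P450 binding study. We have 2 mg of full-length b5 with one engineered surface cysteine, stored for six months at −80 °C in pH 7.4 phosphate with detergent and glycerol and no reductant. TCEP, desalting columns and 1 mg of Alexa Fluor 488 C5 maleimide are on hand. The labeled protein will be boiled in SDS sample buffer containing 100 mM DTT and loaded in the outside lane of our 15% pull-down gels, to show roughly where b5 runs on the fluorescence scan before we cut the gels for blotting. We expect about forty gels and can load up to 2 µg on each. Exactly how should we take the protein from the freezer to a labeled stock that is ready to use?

I only need this protein to make a visible band in roughly the right place. Forty gels at 2 µg need 40 × 2 = 80 µg, so labeling 0.5 mg is ample.

Could the cysteine have oxidized in storage? Possibly, but TCEP reverses disulfides, and partial labeling would suffice. TCEP can consume maleimide, so I'll remove it first. Could boiling in DTT strip the dye? The linkage is a thioether and should survive brief heating. Heme quenching and altered P450 binding don't matter in a denatured marker, and the dye's small mass won't spoil a rough position. Full-length b5 can aggregate, though, so the detergent stays throughout.

That leaves me with standard maleimide labeling. I would thaw the protein on ice, take 0.5 mg and refreeze the rest. At roughly 17 kDa, that is 500 µg ÷ 17 µg/nmol, or about 29 nmol. I would add neutralized TCEP to 1 mM, leave it for 30 minutes at room temperature, and desalt into the same storage buffer.

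Meanwhile, I would dissolve the dye in 140 µL of dry DMSO, giving 1 mg ÷ 721 g/mol ÷ 140 µL, or about 10 mM. I would immediately add 29 µL to the desalted protein, in at least 0.5 mL. That supplies 29 × 10 = 290 nmol, a tenfold excess.

After two hours at room temperature in the dark, I would quench with 10 mM DTT for 15 minutes and desalt again. Any remaining free dye should run near the front. I would then freeze single-use aliquots at −80 °C, protected from light.

I'm confident this will give a clear band near 17 kDa. My one precaution is to scan about 0.1, 0.5 and 2 µg on the first gel and keep the lowest clear load, so that glare doesn't obscure the neighboring lane.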